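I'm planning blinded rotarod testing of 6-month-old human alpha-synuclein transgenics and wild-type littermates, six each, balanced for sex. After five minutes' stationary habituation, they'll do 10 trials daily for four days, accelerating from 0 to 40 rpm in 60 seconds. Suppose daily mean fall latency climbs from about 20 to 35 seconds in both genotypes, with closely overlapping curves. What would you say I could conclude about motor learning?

Let me first turn those times into speeds. Falling at 20 seconds means about 13 rpm, and at 35 seconds about 23 rpm, so both groups improve substantially. Could the task be squeezing them together? They stay on well past the start and fall well before the 60-second maximum, so there is room for either group to do better or worse. They also begin at the same level, which makes their gains directly comparable, and blinding, littermate controls and balanced sexes remove the obvious biases.

Ten trials a day should give a fairly stable mean for each animal. I'd analyse genotype by day with the mouse as the unit, and report the difference in improvement with its confidence interval. Six per group could miss a subtle deficit, but a major failure to learn would be hard to reconcile with the same 15-second gain.

I'd conclude that both genotypes learn the task, and that the transgenics show no detectable impairment of rotarod motor learning at six months.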